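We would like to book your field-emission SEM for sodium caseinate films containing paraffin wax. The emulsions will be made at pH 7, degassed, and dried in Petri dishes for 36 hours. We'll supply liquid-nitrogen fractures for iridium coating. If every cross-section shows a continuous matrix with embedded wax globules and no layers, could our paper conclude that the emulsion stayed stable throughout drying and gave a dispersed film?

That argument goes from seeing some of an ingredient in one place to knowing where all of it is. It works only if the ingredient would be equally visible everywhere. Imaging that responds chiefly to surface form gives no such guarantee, however sharp it is, since unlike regions can break to much the same finish.

Paraffin trapped as globules should be easy to recognise, whereas paraffin that reached a face during the 36 hours might seem continuous with the caseinate. Any error would thus favour your proposed conclusion, and you might credit the protein with stabilising an emulsion that had partly separated.

We can't say that this happens with caseinate. It can happen in slowly dried films of pea protein and candelilla wax, where an apparently unlayered fracture may conceal enrichment at both faces, including the one against the dish. Poor discrimination by relief is probably responsible.

From fractures alone, write that the matrix contained wax globules and that no layers were resolved, although enrichment at either surface is not excluded. Make no claim about emulsion stability.

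To go further, stain the paraffin with Sudan III before emulsifying. Stand a portion at the drying temperature for at least 36 hours and watch for coloured cream. Cast the remainder, and examine sections by differential interference contrast at about 200× next to a paraffin-free film. We will also image the air and dish sides separately at 1000–2500×, over several fields. Bands together with internal globules would mean a partly stratified film. You can write "dispersed" if the dye extends evenly through the section and both surface surveys concur.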